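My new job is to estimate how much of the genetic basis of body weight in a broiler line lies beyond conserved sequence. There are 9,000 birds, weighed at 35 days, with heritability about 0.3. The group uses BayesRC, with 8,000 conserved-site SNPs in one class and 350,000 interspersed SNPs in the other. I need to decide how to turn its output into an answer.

What strikes me is that the two categories are intermingled and wildly different in size. Whenever evidence is too thin to separate a cause from things that travel with it, some credit goes to the companions, and most companions belong to the larger category.

Here they are unconserved SNPs sharing haplotypes with conserved sites. Simply counting their effects could overstate what conservation misses. Switching to variance wouldn't guarantee safety, since many tiny misplaced effects add up.

In cattle simulations, BayesRC can place from hundreds to thousands of effects outside a class that holds every causal variant. I can only suspect the same in chickens, so I mustn't assume that a big outside count is either real or spurious. It could be some of each.

I'll generate artificial weights from these birds' genotypes at heritability 0.3, using our two classes. The first set will have only conserved causal sites, and later sets will have steadily more unconserved ones. After refitting replicates, I'll compare counts by class and component with the real table. My answer will list every scenario that matches, and I'll discount outside counts or variance only if these runs show substantial leakage.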